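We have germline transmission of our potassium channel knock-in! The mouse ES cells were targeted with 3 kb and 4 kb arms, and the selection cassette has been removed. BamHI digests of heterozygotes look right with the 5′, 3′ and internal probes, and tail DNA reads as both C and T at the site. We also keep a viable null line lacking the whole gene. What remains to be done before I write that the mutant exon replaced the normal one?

Cross your carriers to that null line. At present, the wild-type chromosome would conceal any normal exon left on the targeted chromosome. Targeting can leave one by duplicating a stretch that extends past your BamHI sites, without altering any diagnostic fragment.

Identify pups carrying both the knock-in and the deletion junction, then repeat the blot and sequencing. All signal from this gene now comes from the targeted chromosome. If only the engineered band and base remain, you can write "replaced." If normal sequence persists, you cannot. While the mice breed, digital PCR can give an earlier answer: clean carriers have two copies of the region, whereas one retained copy makes three.

Should either check fail, sequence the genome to find the duplication's limits and any other genes inside. Locate the mutant copy by pulsed-field blotting with a rare site unique to it. Then examine knock-in/null tissue by cDNA sequencing and targeted mass spectrometry with labelled normal and mutant peptides, because an ordinary total channel level could hide a mixture.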